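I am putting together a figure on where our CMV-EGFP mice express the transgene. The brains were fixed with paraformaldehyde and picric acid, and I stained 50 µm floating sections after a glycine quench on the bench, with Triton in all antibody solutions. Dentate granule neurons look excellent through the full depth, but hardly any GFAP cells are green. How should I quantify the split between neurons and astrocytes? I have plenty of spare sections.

First find out whether your stain can see GFP in astrocytes. Fixation can leave them weakly labeled despite real expression, and excellent neurons at every depth do not exclude that. Don't count on Triton or your bench quench to do the work of heat retrieval.

Pick adjacent pairs from each mouse, plus pairs from a nontransgenic animal. Warm one member of each pair in 50 mM glycine, 0.1 M Tris, pH 8.0, holding it at 80°C for 15 minutes. Once it has cooled, rinse in phosphate buffer, then block and stain both members as usual. Use anti-GFP for the readout, since heat may weaken native fluorescence.

Choose one confocal setup sensitive enough for faint processes, and take cutoffs from the matching nontransgenic sections. Score what proportion of GFAP cells, and separately NeuN cells, contain GFP.

If heating recovers astrocytes without lighting up controls or damaging markers, build your figure from heated tissue. I can't predict the gain, because the evidence is sparse. If there is none, keep your current protocol.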